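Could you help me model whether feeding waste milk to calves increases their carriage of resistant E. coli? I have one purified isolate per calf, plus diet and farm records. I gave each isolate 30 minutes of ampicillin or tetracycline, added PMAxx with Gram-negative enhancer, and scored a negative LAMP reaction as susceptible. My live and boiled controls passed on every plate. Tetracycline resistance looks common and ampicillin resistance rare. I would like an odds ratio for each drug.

The detail that matters is that your ampicillin tubes contained enhancer. That pairing can let dye silence resistant E. coli, so your rare resistance may be an artifact that conceals a dietary effect. Unexposed cells tolerate enhancer, which explains why the controls could pass regardless. Tetracycline tends to need it, because susceptible cells can otherwise keep excluding dye.

First, recode the ampicillin negatives as indeterminate. No regression can recover the distinction if both phenotypes lost their signal.

Next, take a known resistant and a known susceptible strain for each antibiotic. Hold them at roughly 10^7 CFU/mL for 30 minutes at 37°C, with and without a final 16 µg/mL ampicillin or 8 µg/mL tetracycline. Compare undyed aliquots with aliquots given 25 µM PMAxx, either alone or with 1× enhancer. Give them 10 minutes of darkness and 10 minutes of light on ice. Carry heat-killed and no-template controls alongside.

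Score LAMP absorbance as (sample − blank)/(no-template control − blank), with positives lying more than two standard deviations above the mean no-template ratio. Adopt whichever treatment leaves exposed resistant cells close to the live signal while susceptible cells go negative. I expect you will drop the enhancer for ampicillin and retain it for tetracycline. Verify this with qPCR: Ct with dye minus Ct without dye should resemble the live value for the resistant strain and be larger for the susceptible one.

Then rerun your isolates with both drug-exposed strains on every plate. If either misbehaves, the plate is indeterminate and needs repeating. Confirm all previously indeterminate isolates by broth microdilution. Support for these conditions is narrow, and resistance mechanisms may differ, so also check a selection of other calls from both diets.

Finally, fit a logistic model of resistance on diet for each drug, accounting for farm. Treat the odds ratios as provisional until the microdilution checks are complete.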